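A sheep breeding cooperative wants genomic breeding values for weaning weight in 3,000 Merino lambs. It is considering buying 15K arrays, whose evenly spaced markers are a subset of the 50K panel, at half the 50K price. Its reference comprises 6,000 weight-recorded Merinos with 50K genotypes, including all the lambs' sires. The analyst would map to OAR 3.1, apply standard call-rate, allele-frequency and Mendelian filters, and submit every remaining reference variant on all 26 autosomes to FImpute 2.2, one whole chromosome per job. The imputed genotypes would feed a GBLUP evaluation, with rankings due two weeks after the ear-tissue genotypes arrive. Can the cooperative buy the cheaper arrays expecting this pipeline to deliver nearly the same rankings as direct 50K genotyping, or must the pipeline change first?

I start with the ear tissue, which could yield poor DNA or be assigned to the wrong lamb. Call-rate filters catch the former, and Mendelian checks against genotyped sires catch much of the latter. Neither problem is peculiar to the cheaper array. The calls then merge with the reference, where mismatched markers or allele coding could corrupt them, but these markers are a subset of the 50K, and widespread coding errors would show up as sire conflicts.

After filtering and mapping, is there enough information left? Taking the genome as roughly 2.6 Gb, I get one marker every 170 kb or so. Merinos are diverse and their linkage disequilibrium is short, which would worry me with a small, unrelated reference. Here every sire is genotyped, so paternal haplotypes can be tracked in long blocks. The dams may be untyped, but 6,000 Merinos should represent most maternal haplotypes.

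Next the data enter FImpute a whole chromosome at a time. Submitting every variant could strain a job at sequence density, but here it means only around 5,000 to 6,000 markers on the largest chromosome, across 9,000 animals. That is routine, and I would expect hours of computing against a two-week deadline. Splitting chromosomes would only interrupt the long haplotypes the program uses.

Finally, the imputed calls become a relationship matrix. Errors will concentrate in rare alleles and unusual maternal haplotypes, but GBLUP pools tens of thousands of markers, so scattered mistakes change relationships little. Lambs from poorly represented dam lines may move somewhat more, and near ties at the selection cutoff may swap, but I see no route to substantial reordering.

I am confident that the rankings will be nearly the same as those from direct 50K genotyping. The cooperative should buy the 15K arrays and run the pipeline unchanged.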